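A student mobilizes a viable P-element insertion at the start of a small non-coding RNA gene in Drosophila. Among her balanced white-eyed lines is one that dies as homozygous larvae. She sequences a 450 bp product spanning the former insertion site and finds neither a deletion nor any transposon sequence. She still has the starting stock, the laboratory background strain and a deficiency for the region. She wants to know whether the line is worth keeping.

**1. How would this line usually be scored, and what is wrong with that?**

It would be called a precise excision with an unrelated lethal mutation, and discarded. That assumes all damage begins where the element sat. Yet a line with no remnant can carry an insertion or deletion of a few bases 1–2 kb away. Her product does not reach that far, so she could be discarding the allele she wanted. For now, she should record that the element is gone, the site is intact, the flanks are unread and the cause of death is unknown.

**2. What should she sequence?**

She should put the chromosome over a GFP balancer and extract DNA from nonfluorescent embryos, which are homozygous. She then needs overlapping amplicons reaching at least 2 kb each way and covering the entire transcript and promoter, about 5 kb for a small gene. Above all, she must sequence every product, because a tiny indel leaves a band looking normal.

She should read the same interval in the starting stock, the background strain and any other alleles, since the reference genome cannot distinguish new changes from old polymorphisms. Any change unique to her line is a candidate, however small, and needs confirming with an independent PCR.

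**3. How can she tell whether this gene is responsible?**

She should cross the line to the deficiency, independent alleles and mutants of neighboring genes. Failure to complement the deficiency and the alleles implicates the locus, whereas complementation of the deficiency points elsewhere. Transgenic rescue confirms the gene, though it does not prove a particular indel causal. She should also measure expression of the gene and its neighbors, remembering that normal levels do not exclude a lesion.

If lethality maps here but the sequence is unchanged, she should read farther out. Few distant lesions are documented, their origin in excision repair is inferred, and their frequency and range are unknown.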